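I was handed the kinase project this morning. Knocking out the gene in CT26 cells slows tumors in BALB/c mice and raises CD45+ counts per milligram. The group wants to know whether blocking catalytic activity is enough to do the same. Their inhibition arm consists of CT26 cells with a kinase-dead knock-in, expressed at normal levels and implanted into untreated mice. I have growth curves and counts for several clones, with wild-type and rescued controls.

Does anything here inhibit the kinase outside the cancer cells? With a circulating compound, I would worry that leukocytes were exposed too, so equally small tumors could conceal opposite immune changes. Findings on that differ among labs, and I would test any future drug myself.

Our inhibition is encoded in the implanted cells, however, so both interventions are confined to the same place. I can proceed normally. I will compare log volumes and leukocyte densities across genotypes, accounting for clone. If the mutant matches the knockout and rescue reverses both, I will conclude that losing catalysis is sufficient.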